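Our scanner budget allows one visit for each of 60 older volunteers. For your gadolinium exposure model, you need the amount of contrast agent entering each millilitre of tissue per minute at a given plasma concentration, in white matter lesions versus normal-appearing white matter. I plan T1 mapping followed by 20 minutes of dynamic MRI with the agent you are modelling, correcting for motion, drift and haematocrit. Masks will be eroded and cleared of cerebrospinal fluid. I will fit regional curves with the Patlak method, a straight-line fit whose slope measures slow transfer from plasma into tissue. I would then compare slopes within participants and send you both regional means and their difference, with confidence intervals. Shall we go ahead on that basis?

What the scanner records is a signal change over time, which the T1 map allows us to convert into gadolinium concentration. Patlak analysis relates that concentration to the plasma curve, separating agent still in vessels from agent accumulating in tissue. Its slope, multiplied by plasma concentration, gives the amount entering each millilitre of tissue per minute.

I first wonder whether that slope means the same thing in both regions. With slow leakage, it reflects vessel wall permeability multiplied by vessel surface area per volume of tissue. Lesions may contain fewer vessels (studies disagree on whether they are more or less vascular), so leakier walls could yield an unchanged or even lower slope. That would matter if I wanted the permeability of the wall itself. My model needs entry per tissue volume, however, and surface area properly belongs in that quantity.

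Next, Patlak assumes negligible return from tissue to plasma. White matter transfer constants are typically around a thousandth per minute or less. With an extracellular fraction near a fifth, the return timescale is roughly 200 minutes or longer, so a 20-minute acquisition should incur only a small bias. Reduced blood flow in lesions is no obstacle either, since plasma flow of about a tenth of a millilitre per millilitre per minute still exceeds leakage roughly a hundredfold.

Such slow leakage produces little enhancement, making drift, movement and contamination from cerebrospinal fluid potentially important. The corrections and eroded masks address these directly, and T1 mapping accounts for the longer baseline relaxation time in lesions. Fitting regional curves averages down noise, while pairing within 60 participants reduces the influence of variation shared by both regions. One visit is enough for group means, and the confidence intervals will give me their sampling uncertainty.

Yes, let us go ahead on that basis. I am confident that the slope is the quantity my model needs, measured with the right agent, so please send both means and their difference as proposed.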